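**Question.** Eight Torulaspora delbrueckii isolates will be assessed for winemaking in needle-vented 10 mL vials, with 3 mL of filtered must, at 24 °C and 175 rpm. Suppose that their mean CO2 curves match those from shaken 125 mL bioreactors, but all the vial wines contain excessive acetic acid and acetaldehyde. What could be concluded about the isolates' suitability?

**Model answer.** The chemistry would come from a thin, agitated layer of liquid, while the scale-down was validated only on overall rate. Shrinking a culture increases its surface relative to its volume, and the altered gas exchange can transform minor products while barely affecting the main one.

Here CO2 is the main product, and the two faults are minor ones. The vials might be inflating both, leading us to discard useful isolates.

With Saccharomyces cerevisiae, shaking 3 mL can raise both compounds far above wine levels even when mean curves match larger shaken vessels, probably because of oxygen uptake. Shaking also tends to worsen replication, and static 5 mL fills repeat best among those tested. Findings vary between laboratories, and for Torulaspora this is only a suspicion, so suitability remains undecided.

Retest about four isolates in six replicates, comparing the original setup with 5 mL static and 5 mL shaken. Check residual sugar before comparing products, then examine scatter and concentrations. If aeration is responsible, static vials should move towards 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid.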